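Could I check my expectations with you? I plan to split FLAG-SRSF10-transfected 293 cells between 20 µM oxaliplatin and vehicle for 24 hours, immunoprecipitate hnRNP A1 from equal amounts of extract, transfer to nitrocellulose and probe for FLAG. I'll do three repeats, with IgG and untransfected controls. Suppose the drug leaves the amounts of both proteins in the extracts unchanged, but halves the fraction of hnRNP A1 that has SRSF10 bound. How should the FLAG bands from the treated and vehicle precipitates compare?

The FLAG band reflects how much hnRNP A1 you bring down, multiplied by the fraction of it carrying FLAG-SRSF10. You're splitting one transfected population, and both proteins are equally abundant in the two extracts, so the starting material is matched.

Could the antibody recover different amounts of hnRNP A1 after treatment? That would change the FLAG band too, but the drug would have to alter the epitope or its accessibility on a sizeable share of a very abundant protein. To hide a halving, recovery would have to double. With the same antibody, the same quantity of beads and the same amount of soluble hnRNP A1 going in, there's no reason to expect that. Even if the antibody is limiting, it should capture about the same amount from each extract, and the usual reprobe for hnRNP A1 will show this.

That leaves the bound fraction as the thing that changes. Equal amounts of precipitated hnRNP A1 will bring along half as much SRSF10. The IgG control gives you the nonspecific FLAG signal to subtract, and the untransfected control confirms the band's identity. Quantify within the linear range of detection, comparing treated with vehicle within each of your three repeats.

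The FLAG band from the oxaliplatin precipitate should be about half as intense as the vehicle band, while the input bands look the same.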